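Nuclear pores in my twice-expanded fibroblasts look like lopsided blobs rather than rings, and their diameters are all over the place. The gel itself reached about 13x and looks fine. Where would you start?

I'd start by imaging the pores after the first expansion, because my main suspect is uneven expansion of the pore itself. A gel can reach 13x while dense protein complexes inside it remain partly stuck together. At about 4x, a Nup96 or Nup107 ring is roughly 0.4 µm across and just resolvable on a good confocal, more clearly with Airyscan or SIM. At 13x, expect about 1.4 µm.

I would consider these causes in order:

- Fixation is too strong or denaturation is incomplete. Suspect this if pores are already irregular or undersized after round one. Try 2 to 4% formaldehyde for 10 to 15 minutes without glutaraldehyde, and use fresh anchoring reagents. For an SDS protocol, compare your usual denaturation with twice the time, checking the buffer temperature.
- Labelling is sparse or the target is unsuitable. Partial rings look lopsided and give unreliable diameters, although their spots should still fall on circles of similar size. Stain after denaturation, overnight, with an antibody validated for expansion, or use tagged Nup96. Antibodies such as mAb414 label central nucleoporins too and often give blobs even in good samples.
- The second gel is forming unevenly. This is likeliest if round one looks good. Keep the gel thin, lengthen the cold monomer soaks, exclude oxygen during polymerization and, if your protocol has a cleavage step, make sure it is complete. If it has none and those fixes fail, leftover vinyl groups may be tying the gels together. Try consuming them before each new casting with 0.2% APS and 0.2% TEMED in water for 2.5 hours at 37 °C, then wash twice in water for 30 minutes. The benefit is uncertain, so compare ring shape and label brightness with an untreated gel.

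Before making new gels, spend ten minutes ruling out the imaging. Take a z-stack of the flat nuclear surface nearest the objective, since tilted pores look like lopsided blobs. Use a water immersion lens and immobilize the gel on poly-L-lysine. If every pore smears in the same direction or changes between scans, suspect drift or optics.

An NHS ester protein stain is a useful cross-check, because regular pores with patchy antibody signal point to labelling. If the shapes remain poor, try brief detergent pre-extraction or isolated nuclei, which give cleaner access to the pores.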